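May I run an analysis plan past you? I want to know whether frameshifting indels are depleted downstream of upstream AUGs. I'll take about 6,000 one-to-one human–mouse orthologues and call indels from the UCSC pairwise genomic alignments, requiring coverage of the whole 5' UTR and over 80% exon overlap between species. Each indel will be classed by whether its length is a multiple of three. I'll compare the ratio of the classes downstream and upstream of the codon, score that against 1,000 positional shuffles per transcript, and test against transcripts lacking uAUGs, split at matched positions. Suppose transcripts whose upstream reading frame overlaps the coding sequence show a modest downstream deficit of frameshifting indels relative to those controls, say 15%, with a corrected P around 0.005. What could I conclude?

Let's ask what else could produce that deficit. Aligners can merge, split or shift gaps, changing whether a length is divisible by three. But a genomic nucleotide aligner knows nothing about reading frames, and we use the same one for both segments and both groups. To create our result, its errors would have to favour multiples of three specifically downstream of uAUGs. That is unlikely, and ordinary misclassification would tend to weaken a real difference.

We might also worry that sequence near the coding start is more conserved anyway. However, general constraint removes both indel classes, and our controls, split at matched positions, share any positional trend. Sparse counts make individual shuffle scores coarse, but the controls go through the same scoring, and we are interpreting the group comparison.

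So we can conclude that frameshifting indels are modestly depleted downstream of uAUGs in the overlapping class, consistent with purifying selection to preserve their frame relative to the coding sequence. That makes biological sense, since a shift could change where the upstream frame terminates or turn it into an N-terminal extension. The 15% is an average across transcripts, and it doesn't identify which ones are constrained or show that the upstream peptides are functional.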